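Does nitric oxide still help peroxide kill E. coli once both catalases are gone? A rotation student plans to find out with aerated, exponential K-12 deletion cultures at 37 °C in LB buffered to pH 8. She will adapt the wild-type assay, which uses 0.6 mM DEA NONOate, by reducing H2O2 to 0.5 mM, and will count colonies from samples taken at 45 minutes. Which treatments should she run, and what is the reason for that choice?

Include 0.06 mM donor alongside zero and 0.6 mM, each with and without peroxide. Colony counts give surviving fractions, and independent survival probabilities multiply. Sensitization therefore means S(both) < S(donor) × S(peroxide), beyond replicate scatter.

That inequality must be tested at each dose, because this mutant satisfies it at 0.06 mM but not at 0.6 mM. The pattern is established, but its cause is not. Excess NO might protect cells, perhaps by binding iron, or the vehicle or breakdown products might suppress killing. If only the smaller dose sensitizes, she should answer yes and adopt it.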